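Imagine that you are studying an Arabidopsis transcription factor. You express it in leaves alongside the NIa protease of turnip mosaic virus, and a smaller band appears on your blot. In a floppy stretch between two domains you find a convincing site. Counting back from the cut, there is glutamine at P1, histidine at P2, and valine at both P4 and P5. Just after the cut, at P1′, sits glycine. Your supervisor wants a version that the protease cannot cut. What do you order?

Most of you said glutamine to alanine, and that often works. But the enzyme doesn't know how we numbered the residues. It strongly prefers valine at P4 and something small at P1′, and it will occasionally put up with an odd P1. You have just handed it a small residue. Move the cut back by one, and your spare valine is P4, histidine is P1, and your alanine is P1′. You may have built a replacement site.

So always inspect the sequence as it will be after mutation. Write it out from about P8 to P3′. Slide the cut one place, then two, in both directions. Each time, ask whether P4 is valine and whether P1′ is alanine, serine, glycine or threonine. Two yeses earn a flag, even with no glutamine. Be more suspicious still if that register has asparagine at P6 or a basic P2.

If nothing is flagged, start with the single change. If the upstream register is flagged, as ours is, turn both P2 and P1 into alanine, which removes that histidine too. Then scan once more, because you have changed the sequence again.

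At the bench, run wild type, single and double together, each with active and dead protease. Tag both ends, since one piece may hardly accumulate, and express the expected pieces separately as markers. What counts as success? The fragments must be absent. A fat full-length band may only mean slower cutting. And if the single mutant gives bands of the usual size, you cannot tell whether the cut moved. Seeing one residue takes mass spectrometry or terminal sequencing.

I should add that the evidence here is thin. The shift is a likely explanation that has not been mapped, and the remedy is not established for plum pox protease. Test the enzyme you actually care about.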